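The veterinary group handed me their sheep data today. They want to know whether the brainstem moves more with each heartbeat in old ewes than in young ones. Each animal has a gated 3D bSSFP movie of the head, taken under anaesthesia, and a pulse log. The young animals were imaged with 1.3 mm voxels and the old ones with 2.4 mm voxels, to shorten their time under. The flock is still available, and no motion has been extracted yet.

I would use phase-based optical flow, but running it on both sets could manufacture an age effect. My first instinct was that big voxels would blur movement away, making any excess in the old ewes more convincing. Yet the estimate is essentially temporal phase change divided by spatial phase gradient, and blurring need not reduce that ratio. Changing brightness where brain and cerebrospinal fluid share a voxel may register as motion, although that explanation is untested.

In human brains, estimates can rise once voxels exceed about 1.8 mm, and equalizing the matrix and physical smoothing does not prevent it. That boundary is loosely established and may differ in sheep, so I need my own check.

I will request two scans at each voxel size in the same animal, then compare the gap between sizes with the gap between repeats. For the age question, I want the old ewes reacquired at 1.3 mm, since interpolation cannot unmix their voxels. I will then fix all processing settings, review pulse rates and global flicker, and report apparent displacement.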